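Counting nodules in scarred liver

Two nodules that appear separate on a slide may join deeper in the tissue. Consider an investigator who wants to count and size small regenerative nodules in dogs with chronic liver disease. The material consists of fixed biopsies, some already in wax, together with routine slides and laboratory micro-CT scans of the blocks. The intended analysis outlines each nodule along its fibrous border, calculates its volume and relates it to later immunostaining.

A nodule count is only as reliable as the visibility of the septa. Where these fade into the wax-filled tissue, neighbours merge, giving too few nodules and inflated sizes.

Before counting, image a narrow unstained core with a long acquisition, drift correction and phase retrieval. Because performance differs among laboratories, confirm that septa on stained sections of that core also appear in the scan. If so, paraffin suffices.

If not, freeze-drying can expose the microanatomy by admitting air. Treat formaldehyde-fixed tissue with acetic acid, rinse with phosphate-buffered saline followed by ultrapure water, dehydrate through ethanol, snap-freeze and lyophilise. Scan it rigidly mounted in a dry, closed holder. Subsequent rehydration and paraffin embedding still allow H&E and immunostaining.

Drying affects size far more than arrangement. A piece may fall to about 30% of its starting volume, so measure it before and after, and report nodule volumes as those of dried tissue. Support for the technique is limited and mostly qualitative. Inspect for cracks that imitate borders, and validate every antibody on an adjacent, conventionally prepared piece.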